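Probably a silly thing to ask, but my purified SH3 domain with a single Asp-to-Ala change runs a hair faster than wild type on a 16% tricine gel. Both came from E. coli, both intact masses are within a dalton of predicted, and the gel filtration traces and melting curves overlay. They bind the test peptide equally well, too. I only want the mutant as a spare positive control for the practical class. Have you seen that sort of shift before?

That sort of shift is well known, and nothing is wrong with your protein. Single substitutions often change mobility slightly on SDS gels, especially when they alter charge.

Yours also goes in the expected direction. Acidic residues tend to discourage SDS binding and make proteins run slowly for their size, so removing an aspartate can speed things up. One residue counts for more in a domain this small, and a 16% tricine gel is good at showing it. The 44 Da you have lost contributes very little.

The masses confirm that both proteins are what they should be, and the other measurements show that the mutant folds and binds normally, so go ahead and use it as your spare positive control. If the students will run the two side by side, add a line to the demonstrators' notes so that nobody mistakes the lower band for degradation.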